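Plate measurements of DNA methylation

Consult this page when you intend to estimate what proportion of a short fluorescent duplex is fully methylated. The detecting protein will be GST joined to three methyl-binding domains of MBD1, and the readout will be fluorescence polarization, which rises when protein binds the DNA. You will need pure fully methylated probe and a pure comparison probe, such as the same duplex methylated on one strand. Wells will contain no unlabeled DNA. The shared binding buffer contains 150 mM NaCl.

The choice that matters most is the salt concentration. On short DNA without competitor, this fusion gives nearly the same polarization curves with either probe at 150 mM NaCl, whereas at 300–400 mM it clearly favors the methylated one. Experience differs from lab to lab, so steps 1–3 establish what your materials do.

1. Prepare each probe at 10–20 nM in 20 mM HEPES, pH 7.4, with 150, 300 or 400 mM NaCl. Using the shared buffer alone risks condemning a working protein.

2. On a single plate, titrate the fusion from low nanomolar to several micromolar in all six combinations. Both probes are needed because tight binding to one says nothing about preference.

3. Compare each pair of curves. Keep 150 mM if they are already well apart there. Otherwise, take the higher concentration that separates them best.

4. If no pair separates, verify the protein and probes, since no buffer will repair a faulty reagent. Then try less probe, competitor DNA or a different construct. Competitor is unproven as a substitute for salt.

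5. Pick a protein concentration that leaves a wide signal gap, because that gap is your measuring range. To distinguish full from one-strand methylation, begin near 1.5 µM at 400 mM NaCl. To distinguish full methylation from full hydroxymethylation, begin near 0.5 µM at 300 mM.

6. Read mixtures containing 0, 25, 50, 75 and 100% fully methylated probe, with total DNA held constant. A straight line confirms that you can interpolate between the pure standards.

7. Read unknowns at the same final salt, protein and DNA concentrations as those standards, so that the calibration applies. Report the methylated fraction as (P − P0)/(P100 − P0), where P is the sample's polarization and P0 and P100 belong to the 0% and 100% standards.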